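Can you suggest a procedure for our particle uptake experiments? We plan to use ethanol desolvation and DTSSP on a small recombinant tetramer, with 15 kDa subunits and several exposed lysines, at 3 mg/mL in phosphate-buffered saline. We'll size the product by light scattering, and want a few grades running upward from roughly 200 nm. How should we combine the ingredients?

A shortage of reactive sites is the common concern, but your exposed lysines supply them. The simple approach, mixing everything in one pot, lets a linker act during assembly, when it can turn brief contacts into lasting additions. That is probably why DTSSP present during desolvation enlarges particles as its amount rises, and why anyone seeking the minimum should crosslink after collection.

That growth is a problem only if larger particles are unwanted, and you are asking for them. Go ahead and put DTSSP in during desolvation. Hold ethanol at four volumes, added at 1 mL/min with stirring at 600 rpm, and vary the dose. For your protein, each 1 mM is a fivefold molar excess per subunit. There is no general figure for growth per dose, so calibrate replicate batches against the usual baseline crosslinked only afterward, and choose the early doses that give your grades.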